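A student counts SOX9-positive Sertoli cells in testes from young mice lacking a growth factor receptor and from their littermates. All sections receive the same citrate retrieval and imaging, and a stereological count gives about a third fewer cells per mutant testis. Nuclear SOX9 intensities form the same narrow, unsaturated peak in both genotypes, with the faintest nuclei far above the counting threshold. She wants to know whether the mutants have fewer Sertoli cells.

**When can a marker count exaggerate cell loss?**

It does so when a mutation reduces the marker in each cell, pushing some cells below detection even though littermates stain brightly.

**Is that happening in these testes?**

No. Mutant nuclei are as bright as control nuclei, and none approach the cutoff. Fading would be expected to shift the peak or add a dim tail.

**How should she proceed?**

She should keep her protocol and threshold, compare totals with each mouse as one replicate, and report the reduction with its confidence interval.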